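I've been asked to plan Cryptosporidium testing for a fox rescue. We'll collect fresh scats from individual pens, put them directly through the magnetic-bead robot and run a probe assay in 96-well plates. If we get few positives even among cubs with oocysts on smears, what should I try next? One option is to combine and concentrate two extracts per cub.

Concentrating enriches whatever else came through, and a target's companions can stop it registering. I remember that pooling seawater extracts can make positively charged surfactants disappear from a dye test, probably because negatively charged ones tie them up.

My equivalent would be scat residue hindering the polymerase. I could end up with more parasite DNA, less signal and infected cubs recorded as clean.

For foxes this is only a suspicion. With cat feces, though, direct extraction can inhibit almost everything, and solvent washing wins back three or four cycles. I'm wary of washing away DNA, but it dissolves poorly in this solvent.

So I'll split smear-positive scats. In the hood, 100 mg portions get 1 mL of 2:1 chloroform:methanol in resistant tubes. I'll mix, spin, keep every solid including the interface, dry at 40°C and extract beside unwashed portions. I'll switch if spiked control DNA lags less behind water and the parasite signal comes no later.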